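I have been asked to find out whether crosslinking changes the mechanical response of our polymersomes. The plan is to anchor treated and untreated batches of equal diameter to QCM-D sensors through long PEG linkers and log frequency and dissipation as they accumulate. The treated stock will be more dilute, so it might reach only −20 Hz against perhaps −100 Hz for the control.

Unequal loading is what I need to handle. Tethered liposomes and exosomes gain about 40% in ΔD/|Δf| for each tenfold decrease in |Δf|, which makes a linear zero-shift intercept depend on the fitted interval. That isn't established for polymersomes, but guarding against it costs me almost nothing.

I'll hold linker, buffer, overtone and normalization constant and zero both traces right before attachment. Then I'll read ΔD as each batch passes a common shift well clear of noise, say 15 Hz, and judge crosslinking by that comparison.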